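Measurements with the same limitation can be unanimous and still mislead. A yeast growing beside a toxin producer may show no clearing, no death stain and no fall in colony count, yet respond by growing elongated cells. All three tests ask only about growth or survival, and it takes a microscope to see the change in shape.

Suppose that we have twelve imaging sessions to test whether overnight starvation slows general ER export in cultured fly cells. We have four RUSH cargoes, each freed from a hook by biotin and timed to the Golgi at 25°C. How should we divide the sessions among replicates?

| Yeast test | Export test |
|---|---|
| Three readouts of inhibition or death | Four cargoes freed by biotin |
| Cannot detect a shape change | Cannot separate release from transport |
| Misses a real response | May suggest a false defect |
| Needs microscopy | Needs cargo independent of biotin |

If starvation slows release, three sessions per cargo would only measure the same bias precisely. That is a suspicion in fly cells. It arises because, in a human line, long starvation can leave RUSH delayed while other assays recover, for unknown reasons.

Replicate across mechanisms instead. Give four independent sessions each to RUSH, an aggregating FKBP cargo released by SLF ligand, and a tagged endogenous cargo needing no release. Include fed, 2-hour and overnight cells every time, checking that the new assays work in flies. Analyse them separately, and require all three to slow before calling the defect general.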